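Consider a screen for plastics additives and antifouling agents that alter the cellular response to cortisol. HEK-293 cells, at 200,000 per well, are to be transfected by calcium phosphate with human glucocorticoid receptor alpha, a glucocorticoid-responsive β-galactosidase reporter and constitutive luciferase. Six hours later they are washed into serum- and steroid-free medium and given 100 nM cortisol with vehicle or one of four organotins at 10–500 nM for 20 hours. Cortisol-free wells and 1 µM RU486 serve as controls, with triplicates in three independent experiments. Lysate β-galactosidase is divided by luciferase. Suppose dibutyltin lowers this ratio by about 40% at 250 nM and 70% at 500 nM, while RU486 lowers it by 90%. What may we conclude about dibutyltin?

Organotins can injure cells at high nanomolar concentrations, particularly without serum to bind them, so general toxicity is the first alternative to weigh. Simple cell loss would remove both enzymes and largely cancel in the ratio. To produce a 70% fall, injury would have to reduce β-galactosidase more than threefold relative to luciferase. Yet β-galactosidase is stable, whereas ordinary luciferase turns over within hours. Progressive failure of transcription or translation should therefore hit luciferase at least as hard, leaving the ratio steady or raising it. Treatment also begins only six hours after transfection, so there is little pre-existing luciferase to conceal damage. Toxicity is an unlikely explanation, and substantial injury would be evident in the raw luciferase readings.

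A reporter-specific effect is the other possibility. Dibutyltin could inhibit β-galactosidase directly or stimulate the promoter driving luciferase. Direct inhibition of this size is unlikely after submicromolar medium has been removed and the cells diluted into lysis and assay buffers. A denominator effect would require luciferase to rise about 3.3-fold at 500 nM, which is also unlikely and would be obvious in the data already collected. Meanwhile, the cortisol-free wells define the induction, and the 90% suppression by RU486 indicates that most of the signal depends on the receptor.

The reasonable conclusion is that dibutyltin inhibits cortisol-stimulated, glucocorticoid-receptor-dependent transcription in these cells in a concentration-dependent manner. The signal is halved at roughly 300 to 350 nM, and inhibition at 500 nM is substantial but smaller than that from 1 µM RU486. The screen does not identify whether ligand binding, receptor abundance, nuclear entry or a later step is affected, so calling it a direct or competitive antagonist would require binding measurements and cortisol dose-response curves.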